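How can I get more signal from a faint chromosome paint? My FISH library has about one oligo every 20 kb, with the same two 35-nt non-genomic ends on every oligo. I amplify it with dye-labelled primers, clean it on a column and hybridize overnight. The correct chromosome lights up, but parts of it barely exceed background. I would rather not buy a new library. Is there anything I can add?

Add four labelled secondary oligos that bind those ends. Call your flanks A and B. One strand of your product carries A and B, and the other carries their reverse complements. Both land on the chromosome with their flanks free, so ordering just two secondaries leaves half the available sites empty.

Drop the 2 nt nearest the genomic insert from A and B. Buy those 33-mers plus both reverse complements, each with your primer dye at the 5′ and 3′ ends, and make a 10 µM premix. Use about 1 µL of it with 1 µL of probe in your formamide/SSC/dextran sulfate mix, 18–20 µL altogether. Denature the lot, put it on the denatured slide, leave it overnight at 37°C and wash as before. You need neither a second hybridization nor a single-strand preparation.

Yes, the secondaries can anneal to each other, but expect brighter painting anyway. Leaving out the complements lowers the ceiling from five dyes per strand to three, a theoretical loss of 40%.

This has had limited validation, so photograph slides with none, two and all four using identical settings. Look at your weakest region, and titrate if background climbs.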